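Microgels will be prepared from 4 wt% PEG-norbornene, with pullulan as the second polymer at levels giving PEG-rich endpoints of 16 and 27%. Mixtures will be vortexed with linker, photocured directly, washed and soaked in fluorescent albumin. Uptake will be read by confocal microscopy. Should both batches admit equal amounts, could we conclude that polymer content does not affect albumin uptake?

The contrast being tested is inferred from equilibrium, yet the samples are hardened fresh from the mixer. Phases given no time to recover from stirring may never acquire their predicted concentrations. Both batches here share one overall PEG level, so equal uptake could merely mean equal gels, and a real dependence would be missed.

With dextran as the partner, immediate curing gives pellets whose polymer content is roughly linear in overall PEG, instead of tracking the endpoint, probably because vortexing partly blends the phases. Pullulan may behave likewise, which needs checking before uptake is interpreted.

1. Cure both batches after the same brief interval.
2. Compare washed, swollen, identically packed pellets by thermogravimetry. Contents that track the endpoints would support the original design.
3. If they are similar, prepare a series spanning at least twofold in overall PEG, all well within the two-phase region.
4. Confirm that contents now differ, and plot uptake against those measurements, noting that pellets include water between particles.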